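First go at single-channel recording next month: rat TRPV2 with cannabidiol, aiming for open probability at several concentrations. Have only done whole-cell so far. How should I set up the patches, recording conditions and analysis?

I'd use inside-out patches from weakly expressing HEK293 cells, so each patch sees several concentrations. Getting just one channel is the hard part, so start with a tenth of your usual DNA and pick dim cells at 18 to 24 hours. If activity runs down after excision, try cell-attached, since cannabidiol crosses membranes.

Use fire-polished, Sylgard-coated, thick-walled pipettes of 8 to 12 MΩ, a shallow bath and seals above 10 GΩ. Start with symmetrical 140 mM NaCl, 10 mM HEPES and 1 mM EGTA, pH 7.4. Hold at +60 mV (pipette at −60 mV), filter at 2 kHz and sample at 20 kHz, at constant temperature.

Record vehicle, then 1, 3, 10 and 30 µM for about two minutes each after equilibration, keeping DMSO at 0.1%. Use glass reservoirs and PTFE tubing, because cannabidiol sticks. Finish with cannabidiol plus 2-APB to count channels, as cannabidiol alone may open them only rarely. Run untransfected patches too.

Get the unitary current from all-points histograms and idealise by half-amplitude threshold in Clampfit, ignoring events shorter than about 0.2 ms. Open probability is the fraction of time open, but report NPo when channel number is uncertain. Aim for five to eight patches, treating each as one replicate, and spend the first few days learning to recognise openings with 2-APB.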